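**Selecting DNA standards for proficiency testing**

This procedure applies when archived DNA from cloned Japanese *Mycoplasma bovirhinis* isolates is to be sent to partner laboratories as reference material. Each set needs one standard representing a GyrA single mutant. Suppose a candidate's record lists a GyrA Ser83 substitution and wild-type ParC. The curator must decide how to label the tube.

1. Amplify and sequence gyrA, parC and the divergent homolog parC′ separately, using specific primers. About half of Japanese double mutants have their Ser80 change only in parC′, so a two-gene record makes them look like single mutants.
2. Inspect Ser80 (*E. coli* numbering) in both homologs, because a change in either, combined with altered GyrA Ser83, predicts low enrofloxacin susceptibility.
3. Label DNA with that combination "double mutant." Take the single-mutant standard from a GyrA Ser83 mutant with neither Ser80 change.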